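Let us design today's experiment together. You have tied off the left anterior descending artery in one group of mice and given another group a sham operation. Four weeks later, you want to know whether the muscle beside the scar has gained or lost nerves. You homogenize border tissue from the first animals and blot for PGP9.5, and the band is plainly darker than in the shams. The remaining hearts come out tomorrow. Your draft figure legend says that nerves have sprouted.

Before you keep that legend, ask whose protein is in the tube. Under a microscope, nerves are brilliant threads of PGP9.5. But the muscle around them also makes this protein, whose other name is UCHL1, and there is vastly more muscle. Even in your shams, expect roughly three quarters of the band to come from cardiomyocytes. So this blot was never a nerve measurement, even before the injury.

Write down R = fN + (1 − f)M. R is the change in the band, f is the starting neuronal fraction, N is the neuronal fold change, and M is the fold change in everything else. Infarction pushes myocyte expression up, most strongly at the border but in distant muscle too. Suppose f is one quarter, the nerves halve, and the rest doubles. You get about 1.6. The band darkens while half the nerves disappear, and your loading control looks perfect.

What should you do tomorrow? First, save tissue for sectioning. With hearts already frozen, try cryosectioning and post-fixing one piece to check preservation. Second, stain for PGP9.5, troponin T and a separate nerve marker, either tyrosine hydroxylase for sympathetic axons or vesicular acetylcholine transporter for cholinergic ones. Third, image equivalent locations, depths and orientations, setting thresholds against the myocytes in each group. Fourth, and this matters most, count only fiber-shaped profiles outside myocytes. Fifth, divide their area by myocardial area, average by heart, and scale to the sham mean. Finally, inspect your masks, seek agreement from the second nerve marker, and report myocyte size, because hypertrophy spreads fibers out.

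For the hearts you already homogenized, tyrosine hydroxylase over total protein gives sympathetic marker abundance, which also reflects expression per fiber. Your original band gives total myocardial UCHL1.

Hold my three quarters loosely. The evidence covers one mouse strain, and the remainder may not all be neuronal. Denervated or cell-specific knockout tissue is how you would check.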